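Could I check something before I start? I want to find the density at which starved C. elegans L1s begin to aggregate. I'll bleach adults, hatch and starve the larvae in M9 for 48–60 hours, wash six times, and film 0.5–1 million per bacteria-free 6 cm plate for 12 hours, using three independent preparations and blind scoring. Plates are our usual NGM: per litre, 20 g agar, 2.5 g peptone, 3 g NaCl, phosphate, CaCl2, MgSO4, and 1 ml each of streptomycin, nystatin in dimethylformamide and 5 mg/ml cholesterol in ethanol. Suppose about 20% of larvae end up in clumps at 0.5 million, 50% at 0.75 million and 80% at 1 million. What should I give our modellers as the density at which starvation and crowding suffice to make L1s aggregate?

Your midpoint is 0.75 million per plate, or roughly 30,000 larvae per cm². To say that starvation and crowding suffice, though, the plate has to contribute nothing but a surface. The washes remove what built up in the M9, but what do the larvae meet afterwards?

The cholesterol stock brings in 0.1% ethanol, which is about 17 mM, or roughly 8 mg in a 10 ml plate before evaporation. That is a substantial supply even for a million L1s. Starved larvae convert ethanol to acetate and use it as a carbon source, so twelve hours gives it ample time to change their metabolism and behaviour. A dense patch could also consume it or release metabolites, creating gradients that gather the worms. Every plate shares the ethanol, so your density curve could be perfectly reproducible even if clumping largely vanished without it.

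I'd repeat the series on plates without the cholesterol stock, alongside identical plates with 0.1% ethanol added back. Leave the peptone and the nystatin in dimethylformamide out of both, and run your usual NGM as the reference. If clumps need the added ethanol, the model needs that input too.

For now, give the modellers about 0.75 million per 6 cm plate as the density for 50% aggregation on NGM containing 0.1% ethanol. You can't yet give them a density at which starvation and crowding suffice, and there may be none.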